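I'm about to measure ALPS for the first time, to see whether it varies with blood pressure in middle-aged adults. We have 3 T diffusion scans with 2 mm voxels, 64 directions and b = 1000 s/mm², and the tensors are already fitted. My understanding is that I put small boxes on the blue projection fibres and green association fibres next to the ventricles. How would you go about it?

The main job is keeping left–right fibres out of your boxes. Even a modest admixture boosts Dxx, and therefore ALPS, in voxels with convincing colour and normal fractional anisotropy.

Start by calculating the second eigenvalue divided by the third, λ2/λ3. On a duplicate colour map, turn everything above 1.8 black. That threshold has limited support, so try it on pilot images and commit to it once known crossings vanish and coherent tracts stay visible.

Without seeing anyone's clinical details, find the level of the ventricle bodies where the two bands are most distinct. Fit a 2 × 2 voxel box into each band in both hemispheres, avoiding lesions and anything black. Then calculate (Dxx,proj + Dxx,assoc) / (Dyy,proj + Dzz,assoc).

Repeat the placement independently on the untouched map, and publish the blood pressure relationship both ways. If masking weakens it, fibre arrangement may explain part of it. Interpret cautiously, because masking misses slight or shallow crossings, may remove true perivascular signal, and does not make ALPS a proven glymphatic measure.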